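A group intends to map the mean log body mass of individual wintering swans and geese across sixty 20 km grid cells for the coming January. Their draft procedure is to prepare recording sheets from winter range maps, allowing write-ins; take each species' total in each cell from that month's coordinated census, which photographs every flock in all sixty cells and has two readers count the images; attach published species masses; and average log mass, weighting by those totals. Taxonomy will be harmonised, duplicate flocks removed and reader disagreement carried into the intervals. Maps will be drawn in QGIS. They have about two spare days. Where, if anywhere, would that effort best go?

Recording sheets prepared from range maps can steer observers towards expected species. That would matter if the lists decided which birds entered the average, but write-ins are allowed and every flock is photographed, so a goose outside its mapped range still gets counted. A listed species that is absent receives zero weight. The odd rarity overlooked in a large flock would barely move a mean taken over individuals.

Photography can hide small birds behind large ones, and approaching a flock can push it into a neighbouring cell. However, the census is coordinated and duplicates are removed, which addresses movement, while two readers expose ambiguous images and their disagreement reaches the intervals. Both could miss the same hidden birds, but this shifts the mean only insofar as it changes the proportions of heavy and light species, and nothing here suggests a large effect. All sixty cells are covered in the month of interest, so no abundance is borrowed from another place or season.

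Attaching published masses gives every member of a species the same size, erasing differences in sex, age and winter condition. The log of a mean mass also slightly exceeds the mean of the logs. For a spread of 15 percent within a species, that discrepancy is about 0.01 natural log units, against a difference of roughly one unit between a swan and a medium-sized goose. Harmonising the taxonomy prevents counts from being lost when masses are joined, and weighting by totals gives each bird an equal contribution, as the aim requires. Drawing the cells in QGIS changes none of these values.

None of the steps introduces an error likely to repay two days of extra work. The group should run the procedure as drafted and spend the time on something else.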